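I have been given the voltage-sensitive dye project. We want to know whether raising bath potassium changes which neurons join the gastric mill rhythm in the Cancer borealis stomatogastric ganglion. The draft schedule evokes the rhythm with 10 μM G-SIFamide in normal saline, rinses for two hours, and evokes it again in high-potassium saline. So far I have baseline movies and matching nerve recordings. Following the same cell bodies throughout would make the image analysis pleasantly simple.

My problem is that the first movie changes the circuit. At 10 μM in saline, as at 1 μM in hemolymph, this peptide leaves the gastric mill rhythm hard to evoke for hours. Neurons would drop out of the second movie, and I would blame potassium. A faster pyloric rhythm or a bursting dorsal gastric cell would falsely reassure me, since both can persist. Reversing half the schedules would just spread the loss across both conditions.

I therefore need two randomized sets of ganglia, one per saline, each imaged during its only 10 μM application. I will keep the nerve electrodes on to find inferior cardiac bursts of a second or longer, accompanied by pyloric interruptions and coordinated gastric activity. Demanding tidy alternation of the lateral and dorsal gastric neurons would make me miss real episodes. Each ganglion will contribute one rhythmic fraction and one count of participating cells.

Could a lower dose rescue the paired design? Little is known about intermediate concentrations. I would first have to show that repeating my strongest treatment reproduces its gastric mill response.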